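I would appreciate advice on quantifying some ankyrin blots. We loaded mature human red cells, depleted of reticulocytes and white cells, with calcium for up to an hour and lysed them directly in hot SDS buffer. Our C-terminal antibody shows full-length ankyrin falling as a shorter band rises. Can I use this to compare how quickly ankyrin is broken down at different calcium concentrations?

Yes, you can. Reciprocal bands mislead when a cell can make a short protein from an internal promoter while separately losing the long one, as happens with FRNK and FAK after DNA damage. Mature red cells have neither nuclei nor ribosomes, so new synthesis cannot explain your band, and you can read it as proteolysis. Load equal cell numbers, keep signals within the linear range, and include a calcium-free control. Divide intact ankyrin at each time by its starting value, then compare the initial slopes across calcium concentrations.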